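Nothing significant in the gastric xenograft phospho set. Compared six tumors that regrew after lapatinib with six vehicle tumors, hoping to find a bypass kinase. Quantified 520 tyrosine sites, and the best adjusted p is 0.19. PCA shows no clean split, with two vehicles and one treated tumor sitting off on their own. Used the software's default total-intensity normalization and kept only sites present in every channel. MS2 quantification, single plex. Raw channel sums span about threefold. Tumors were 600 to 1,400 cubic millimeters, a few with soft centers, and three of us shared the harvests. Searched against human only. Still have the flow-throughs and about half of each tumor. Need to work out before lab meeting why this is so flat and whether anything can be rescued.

I suspect sample quality and loading variation are swamping the signal, with MS2 compression flattening it further. Some may be rescuable.

1. Plot channel sums and PCA against soft centers, size and harvester. Necrosis or delayed freezing could explain the outliers, but exclude only on independent evidence.
2. Run a little flow-through and normalize to its channel medians, since phosphosite totals can erase global changes.
3. Search against human plus mouse to expose stromal contributions, and filter high-interference spectra.
4. Allow sites present in four tumors per group, rerun limma, and inspect treated-only sites.

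For lab meeting, show HER2, HER3, MET and Src family sites per tumor, since each may have escaped differently. If quality explains the scatter, repeat from histologically viable tissue using SPS-MS3, though that cannot undo delayed freezing.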